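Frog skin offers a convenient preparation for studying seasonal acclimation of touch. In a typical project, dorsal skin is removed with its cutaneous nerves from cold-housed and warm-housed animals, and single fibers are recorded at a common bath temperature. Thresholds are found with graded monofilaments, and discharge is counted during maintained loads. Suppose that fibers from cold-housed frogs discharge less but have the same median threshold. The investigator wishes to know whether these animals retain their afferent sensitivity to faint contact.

Equal filament medians cannot establish that sensitivity is retained. Each filament typically exerts 1.5 to 2.5 times the force of its predecessor, and all thresholds within that gap receive one value. Shifts of 50% can go unrecorded, particularly with manual application. Threshold should therefore be measured as the force at the first spike during a continuous ramp.

**Procedure**

1. Map the receptive field and position a probe with force feedback over its most responsive point.
2. Establish the ramp in pilot fibers, beginning with 0 to 100 mN over 10 seconds. If the endings fire almost immediately, reduce the range and rate. Use the chosen rate and a single tip for both groups.
3. Read the force trace at the first evoked spike. For a linear ramp from zero, threshold ≈ ramp rate × (spike latency − conduction delay). Retain unresponsive fibers as thresholds beyond the maximum.
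4. Assess discharge in separate 10-second steps, for example from 2 to 150 mN, scaled to the tissue.
5. Give the cold-to-warm threshold ratio and its confidence interval for each fiber class. Conclude that sensitivity is retained only when the interval excludes a biologically meaningful shift.

**Interpretation**

A raised threshold should reduce the proportion of fibers recruited by the lightest steps. Plot discharge against load minus each fiber's own threshold as well. If the groups come together, threshold probably accounts for the deficit. If their slopes still differ, gain is implicated. Where only filament thresholds are available, the lowest effective step offers a rough check, but the question remains open.

**Limitations**

Rapidly adapting endings may respond poorly to slow loading. Ramp and filament thresholds involve different contact areas and loading rates and must not be combined. The greater sensitivity of ramps is inferred from indirect evidence and is best verified by applying both methods to the same fibers.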